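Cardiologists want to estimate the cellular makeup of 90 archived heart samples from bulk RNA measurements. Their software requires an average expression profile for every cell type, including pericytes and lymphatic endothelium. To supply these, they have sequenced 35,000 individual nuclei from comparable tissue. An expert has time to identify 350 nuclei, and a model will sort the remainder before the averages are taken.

Bulk expression is approximately a weighted sum of cell-type profiles. Each profile averages the nuclei assigned to that type, so classification errors pass into the estimated weights. Scarce types are vulnerable because random labeling supplies few examples of them.

Labels should therefore go where predictions are least settled, as quantified by entropy over class probabilities, H = −Σ p log₂ p. Nuclei captured together can score highly too, which invites aiming near the 75th percentile. But that excludes the hardest real nuclei in every round. Whether this is the cause remains untested, but on filtered data expect that shortcut to fall below random selection.

Consequently, eliminate doublets before ranking anything. Obtain 20 starting labels by taking turns among types, choosing the unclaimed nucleus with the highest average marker expression. Train a random forest on 20 principal components, have the expert label the ten with greatest H, and iterate to 350, setting aside individual suspect profiles.

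Verify that every required type has labels before averaging and fitting the bulk samples. The advantage is not established for heavily contaminated data or error-prone annotation.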